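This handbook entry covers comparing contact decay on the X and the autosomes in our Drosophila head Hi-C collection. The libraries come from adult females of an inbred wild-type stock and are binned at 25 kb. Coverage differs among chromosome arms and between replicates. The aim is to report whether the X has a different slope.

A fly X needs an additional control when it lacks a homolog, as in males, because an unpaired fibre may refold and show shallower decay at any coverage. These libraries come from females. The X and the autosomes all have pairing partners, so use the routine procedure without an unpairing simulation.

1. Subsample raw cis counts to the same coverage per bin, so that sparse arms and deep arms are treated alike.
2. Balance each chromosome on its own, leaving out the first two diagonals, because these are rich in ligation artefacts.
3. Calculate the median signal at every separation, which stops a few strong contacts from dominating.
4. Fit log P = a + b log s over 50–375 kb, narrowing the range if it bends, because one slope only describes a straight segment.
5. Compare the X with the variation among autosomal arms in each replicate, since that variation shows how large a meaningful difference must be.
6. Split any reproducible difference by chromatin state, because active chromatin decays more slowly and arms differ in composition.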